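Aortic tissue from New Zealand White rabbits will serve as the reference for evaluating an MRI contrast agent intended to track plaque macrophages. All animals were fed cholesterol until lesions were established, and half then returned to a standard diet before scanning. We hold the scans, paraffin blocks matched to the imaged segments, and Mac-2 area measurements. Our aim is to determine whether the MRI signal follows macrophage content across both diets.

The reference measure will be RAM11 staining, which identifies rabbit macrophages broadly. Mac-2 recognises only the galectin-3-positive subset, whose share is expected to be low in advanced lesions and higher once cholesterol is withdrawn. Judged against Mac-2, an agent that correctly detected macrophage loss could appear to fail.

For each rabbit, three to five sections will be labelled for RAM11, galectin-3 and nuclei, and counted over the full plaque. The primary analysis will relate MRI signal to RAM11 content. The fraction f, defined as double-positive cells over all RAM11-positive cells, will be a separate phenotypic outcome, compared between diets.

As a consistency check only, we will multiply the withdrawal-to-continued-feeding Mac-2 ratio by f(continued)/f(withdrawal), which should approximate the RAM11 ratio. Evidence on the size of the shift is limited, so all f values will come from our own tissue.

Actin staining will be examined for overlap with the macrophage label, without assigning cell origin. Any statement about stability will require collagen, smooth muscle and necrotic core measurements.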